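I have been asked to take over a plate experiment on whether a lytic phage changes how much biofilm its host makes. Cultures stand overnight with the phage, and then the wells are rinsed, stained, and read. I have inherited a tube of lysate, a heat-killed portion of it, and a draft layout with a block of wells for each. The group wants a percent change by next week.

A percent change from what? The layout leaves me only the heated portion to divide by. That tube cannot infect, but heated stock can still increase biofilm. If mine does, I would understate any stimulation, overstate any removal, and perhaps get the sign wrong. Nor can I assume that the live tube shares the effect and cancels it, because the cause is unknown.

So I need a third block, given an equal volume of plain medium. I will call its blank-corrected mean U, with P for live and H for heated. For each independent experiment, my answer is 100 × (P − U) / U. Beside it goes 100 × (H − U) / U as a finding of its own.

Labs disagree about heated stocks, and mine may be neutral. I will believe that only if H/U stays near one across repeats.

My answer will describe the whole lysate. If the group wants to distinguish particles from debris, I will need purified phage or phage-free lysate as well.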